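Anyone testing RNA splicing would assume that a published neutral insert does nothing. Yet it can contain an overlooked motif that suppresses a splice site, and real suppressors then look inactive beside it.

Mouse geneticists likewise trust the DNA tags that mark a gene for later deletion. In one Atf4 line, the insertion already disables the gene, so deletion seems to change nothing. Both controls have done the treatment's job in advance.

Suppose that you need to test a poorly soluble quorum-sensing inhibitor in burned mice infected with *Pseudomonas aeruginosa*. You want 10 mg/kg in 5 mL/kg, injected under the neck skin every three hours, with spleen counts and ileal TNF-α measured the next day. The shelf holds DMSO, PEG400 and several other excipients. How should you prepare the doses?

Whatever carries the drug also becomes the baseline, and a baseline that moves toward the hoped-for outcome leaves less to detect. The vehicle corresponds to the insert or tag, and reduced disease to suppressed splicing or lost protein. An active one could make you discard a useful inhibitor.

PEG400 at an ordinary 40% stops *P. aeruginosa* growing. With 5% DMSO, it can lower organ counts and inflammation even when injected far from the wound. Matching the control cannot recover the masked benefit, so put inactivity before solubility.

1. Try the compound at 2 mg/mL in 10–20% w/v aqueous hydroxypropyl-β-cyclodextrin. Check pH and tonicity, filter, and assay it.
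2. Compare bacterial growth with and without this vehicle.
3. Pilot it against saline in infected mice on your schedule, accepting only shifts well below the expected drug effect.
4. Keep both controls in the study.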